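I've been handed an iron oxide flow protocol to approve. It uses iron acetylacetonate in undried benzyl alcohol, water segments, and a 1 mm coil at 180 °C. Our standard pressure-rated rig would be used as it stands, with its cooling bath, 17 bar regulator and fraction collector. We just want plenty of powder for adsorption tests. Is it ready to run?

We'd be growing particles in a tight space, with a default setting that stops the carrier becoming gas. Solids tend to stall in such spaces, and a rush of vapour may be what would dislodge them. At 17 bar there will be no steam to move the iron oxide. If the line fouled, I'd probably blame the recipe and never question the rig.

The comparable ceria process avoids clogging by letting its water boil, apparently because steam chases the droplets down the tube. I don't know that iron will follow suit, or that pressure would fail, but the unpressurized version should go first.

I'll take off the regulator and replace the collector with a secured, vented receiver behind the hood shield. I'll use 2 mL/min of precursor and 1.5 mL/min of water, and sign off once timed samples show stable recovery and diffraction confirms the right oxide.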